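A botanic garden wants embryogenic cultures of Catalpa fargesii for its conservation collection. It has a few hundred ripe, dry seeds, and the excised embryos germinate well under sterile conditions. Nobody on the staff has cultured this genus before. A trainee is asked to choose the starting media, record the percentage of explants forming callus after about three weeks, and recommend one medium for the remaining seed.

**1. What would most people try first, and why might it disappoint?**

They would use 2,4-D with little cytokinin and seek yellow, friable callus. In mature embryos of the related C. bungei, that recipe gives brown callus that dies on subculture.

**2. What should the trainee add, and how should it be scored?**

Include MS with 0.2 mg/L naphthaleneacetic acid (NAA) and 1.0, 1.5 or 2.0 mg/L benzyladenine (BA), in darkness at 25°C. At the upper two doses, expect green callus on over half of C. bungei explants. Count green, yellow and brown separately at 20 days, because a total rewards dying tissue.

**3. When can a medium be recommended?**

Recommend it once its callus yields embryos, which takes further transfers. Move green, compact callus to DKW with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA under 16-hour days. Return the resulting yellow-green tissue to MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA. Evidence is narrow even for C. bungei, so keep a 2,4-D treatment alongside when trying this relative.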